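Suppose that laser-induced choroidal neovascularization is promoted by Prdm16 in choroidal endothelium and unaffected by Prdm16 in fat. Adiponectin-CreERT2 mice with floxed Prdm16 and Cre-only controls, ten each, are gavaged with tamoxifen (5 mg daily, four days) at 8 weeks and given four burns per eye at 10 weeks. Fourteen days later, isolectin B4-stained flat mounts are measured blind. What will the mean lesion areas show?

Let's ask what separates our groups besides Prdm16 in fat. Both carry CreERT2 and both receive tamoxifen. The dose is high, and residual drug could affect angiogenesis or the retina, so does it really cancel? We would need the knockouts to handle it quite differently, and a brief adult deletion should change total fat, and hence drug storage, only modestly. The floxed allele also differs, but it should function normally until recombined, assuming matched genetic backgrounds.

The one thing that clearly would not cancel is Cre activity in choroidal endothelium, because only the floxed mice would lose Prdm16 there and their lesions would shrink. For that to matter, we would need recombination in a substantial fraction of the cells that build the lesion. Adiponectin-CreERT2 is strongly adipocyte-selective, and we induce it well before injury. Any adiponectin expression after the burn would have to be strong enough, and coincide with enough remaining tamoxifen, to delete both alleles widely. That is unlikely. Circulating adiponectin reaching the choroid carries no Cre with it.

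We should therefore expect similar mean lesion areas in the two groups, differing only by sampling noise when burns are averaged per mouse. Endothelial Prdm16 remains intact and promotes neovascularization equally in both.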